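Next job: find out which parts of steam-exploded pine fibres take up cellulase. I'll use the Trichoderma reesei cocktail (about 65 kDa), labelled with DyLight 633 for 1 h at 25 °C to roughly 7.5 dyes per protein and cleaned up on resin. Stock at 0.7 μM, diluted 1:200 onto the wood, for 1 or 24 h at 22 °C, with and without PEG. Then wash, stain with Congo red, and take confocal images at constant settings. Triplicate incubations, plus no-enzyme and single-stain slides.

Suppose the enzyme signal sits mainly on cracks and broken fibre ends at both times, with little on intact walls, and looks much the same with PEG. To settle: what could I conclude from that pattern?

About 7.5 dyes per protein is heavy labelling, so could the dye be deciding where the enzyme goes? At roughly 1 kDa each, the dyes add about 12% to the mass and only a few percent to the radius, too little to explain exclusion from intact walls. They also alter surface charge and may self-quench, which could change affinity and brightness. However, dye-driven sticking would still need a reachable surface, and the same conjugate meets every part of every fibre. The labelling is unlikely to create the contrast between damaged and intact wall.

If the no-enzyme and single-stain slides are clean in the enzyme channel, I can conclude that cracks and broken ends are the main sites of wash-resistant uptake at this dose, about 3.5 nM. That fits damage exposing cellulose and opening pores, while intact lignified walls remain poorly accessible. The matching 1 h and 24 h patterns suggest that these sites are reached early, with little later penetration. PEG does not visibly redistribute the bound enzyme under these conditions.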